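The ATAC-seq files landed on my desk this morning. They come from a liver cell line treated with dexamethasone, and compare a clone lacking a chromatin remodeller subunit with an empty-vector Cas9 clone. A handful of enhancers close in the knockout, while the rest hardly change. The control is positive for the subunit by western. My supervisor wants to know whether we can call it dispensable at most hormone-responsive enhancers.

Positive compared with what? Nobody ran the unedited line. If selection left this control with only a little subunit, enhancers needing a full supply could already be shut in both clones. I would see just the ones that a trace keeps open, however many libraries I made.

My first job is to treat parental cells, several controls and the knockout together, and read their bands against a parental dilution series on one membrane, with loading and hormone-response markers. There is little evidence on how often controls run low, so I have to measure ours.

I'll then repeat ATAC-seq on the parent and on controls resembling it, normalize for depth, and confirm several known dependent enhancers by qPCR. Stepwise add-back to the parental amount will test dosage. Acute depletion in the parent will test whether the clones have compensated.

If a full-strength control gives the same picture, known sites respond and depletion agrees, "largely dispensable under these conditions" is fair. Meanwhile I'll say that these clones differ little and the subunit's normal role is unsettled.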